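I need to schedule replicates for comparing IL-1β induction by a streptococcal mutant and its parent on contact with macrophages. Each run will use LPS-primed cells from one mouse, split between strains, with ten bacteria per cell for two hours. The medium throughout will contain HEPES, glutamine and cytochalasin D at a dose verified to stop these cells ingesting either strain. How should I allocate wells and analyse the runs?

Mouse-to-mouse variation is the obvious concern, but each animal supplies cells for both strains, so pairing handles it.

Equal input also reminds me that a response can track an incidental difference between groups. If macrophages swallow more of a mutant, its larger internal dose may cover up weaker activity, and replication would only make me surer of a wrong answer.

For that to happen, though, bacteria must be ingested. Here entry is blocked for both strains in every well. The response comes from external bacteria, which is what this experiment asks about, and input is the appropriate dose.

I'll keep the usual design, with equal inocula confirmed by plating, triplicate wells and uninfected controls. I'll run independent mice on separate days, average the wells within each mouse, and analyse the paired differences between strains.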